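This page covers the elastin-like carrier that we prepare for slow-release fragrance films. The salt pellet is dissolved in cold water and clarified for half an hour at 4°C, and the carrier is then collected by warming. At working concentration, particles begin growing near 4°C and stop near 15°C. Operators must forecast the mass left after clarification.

1. Try a 2-minute cold spin first. Aggregation has barely begun, so most carrier stays suspended, but longer spins remove more.
2. Forecast input × (1 − loss), allowing about a fifth for brief spins and a third for half an hour.
3. Check these tentative allowances on aliquots spun for 2–30 minutes. Divide pellet carrier by total carrier on gels, correcting for volume and dilution, and keep the shortest spin that removes contaminants.
4. Do this before considering urea, because 4 M can block collection by warming.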